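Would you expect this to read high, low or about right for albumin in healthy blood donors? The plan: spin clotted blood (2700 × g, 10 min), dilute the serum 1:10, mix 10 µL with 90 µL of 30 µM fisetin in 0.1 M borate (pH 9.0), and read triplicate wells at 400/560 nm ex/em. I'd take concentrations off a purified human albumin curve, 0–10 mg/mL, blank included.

Albumin starts at roughly 35–50 mg/mL in healthy serum. It remains soluble during clotting and does not sediment at 2700 × g, while fluid trapped in the clot reduces volume without changing concentration. The first dilution gives 3.5–5 mg/mL, near the middle of the curve. In the well, this becomes roughly 5–8 µM albumin against 27 µM fisetin, and even the top standard reaches only about 15 µM.

Serum salts and metabolites travel with the albumin and could fluoresce, quench or alter binding. After the overall hundredfold dilution, however, serum adds only about 1.5 mM salt to 90 mM borate, too little to change pH or ionic strength appreciably. Bilirubin falls to roughly 0.1–0.2 µM, giving an absorbance of about 0.01 or less and occupying only a few percent of the albumin. Bound fatty acids persist through dilution, but at roughly one per albumin they leave most binding capacity free. A substantial bias would require much heavier ligand loading or pigmentation than healthy donors usually have.

Other serum proteins could also capture fisetin. To matter, they would need to deplete the excess dye or produce comparable emission at 560 nm, which is unlikely given albumin's molar predominance and its pockets suited to binding flavonols.

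The assay should therefore read about right. With standards also added as 10 µL to 90 µL of reagent, diluted sera should read approximately 3.5–5 mg/mL, corresponding to 35–50 mg/mL after multiplying by ten.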